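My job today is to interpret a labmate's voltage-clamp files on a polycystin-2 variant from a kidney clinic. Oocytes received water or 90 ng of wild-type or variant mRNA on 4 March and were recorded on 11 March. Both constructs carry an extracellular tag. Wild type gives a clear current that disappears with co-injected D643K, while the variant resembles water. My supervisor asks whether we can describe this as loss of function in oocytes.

A hasty verdict of "inconclusive, because PC2 is always quiet in oocytes" would throw away a meaningful result. That worry applies to recordings at days 3–5, when even 90 ng of wild-type mRNA can give nothing. These dates are seven days apart, and wild type is conducting in the same experiment. The assay was able to detect the channel, so I can make the ordinary comparison.

1. I will confirm the variant's sequence and RNA quality, and check that all groups shared a donor frog, bath solution and voltage protocol.
2. I will apply the same criteria for cell health and clamp stability to every group.
3. I will measure current at the end of each voltage step and subtract the mean from same-day water controls.
4. I will plot current–voltage curves and calculate the remaining activity as (variant − water)/(wild type − water), using a voltage well away from reversal. I will include a confidence interval, since a small residual current could hide in the background.
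5. I will show the D643K group alongside them. Its suppression of the wild-type signal is good evidence that my reference is PC2 current rather than leak from aging cells.
6. I will ask for the usual repeats with other frogs and a fresh RNA preparation, keeping the present dose and schedule.
7. I will request staining of the tag in unpermeabilized oocytes. Little staining would suggest a problem with production or delivery, whereas normal staining would point toward gating or conduction.

Nothing here calls for a longer incubation or for rebuilding the variant in an F604P background. Provided the routine checks hold, my answer is yes, the variant shows loss of function in this assay. I will keep the claim to oocytes, because heavy overexpression does not establish what happens in kidney cilia.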